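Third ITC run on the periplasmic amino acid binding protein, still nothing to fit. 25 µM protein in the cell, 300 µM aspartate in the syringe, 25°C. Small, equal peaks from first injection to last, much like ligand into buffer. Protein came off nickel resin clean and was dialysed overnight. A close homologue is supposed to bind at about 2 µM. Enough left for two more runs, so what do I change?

My best bet is that the protein is already full of ligand. These proteins often carry amino acids from the cells through nickel resin and overnight dialysis. Your concentrations are fine for a 2 µM Kd, so I'd strip the protein before running it again.

Rebind it to nickel resin, wash with about 20 column volumes of buffered 6 M guanidinium chloride, then step down through 4, 2, 1 and 0.5 M to plain buffer. Elute, dialyse, spin and remeasure the concentration. Try a small portion first, since refolding costs material. If it precipitates, a long wash with 2 M guanidinium or several days of dilute dialysis with frequent changes is gentler, though less thorough.

The next possibility is that the binding enthalpy is near zero at 25°C, which a shift of 10 to 15 degrees should expose. The third is that your protein prefers another amino acid, as close homologues can differ in specificity.

Before using either run, spend a few micrograms on thermal shifts. Compare untreated and stripped protein, each alone and with 1 mM aspartate, glutamate, asparagine or glutamine. A lower melting temperature after stripping, restored by ligand, points to carryover and shows that refolding worked. If both samples melt alike and aspartate stabilises them, suspect the enthalpy. If only another amino acid does, titrate that.

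Do the first run with stripped protein and the best ligand at 15°C, keeping your current concentrations. Dissolve the ligand in the final dialysate and check its pH. If you get a curve, use the last run as a replicate. If it's flat despite a thermal shift, go to 35°C in a buffer with a different ionisation enthalpy, such as Tris in place of phosphate, so that any coupled proton transfer changes the heat.

Keep about 100 µg back. Tryptophan fluorescence or microscale thermophoresis could still give you a Kd if the calorimetry never does.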